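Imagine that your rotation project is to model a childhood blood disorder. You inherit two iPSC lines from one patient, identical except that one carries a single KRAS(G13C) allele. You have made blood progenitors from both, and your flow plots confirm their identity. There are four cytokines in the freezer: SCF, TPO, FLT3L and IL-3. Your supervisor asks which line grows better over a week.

Most of us would add all four and bet on the oncogene. We would probably lose. Give these cells just SCF and FLT3L, and the mutant enters S phase more often and dies less. Supply IL-3, even by itself, and the mutant leaves fewer cells than its normal partner. Perhaps mutant RAS makes up for weak stimulation but causes stress under IL-3. That explanation remains unproven.

So make the medium a variable. Sort lineage-negative cells bearing CD34 and CD43, and put equal numbers into SCF plus FLT3L, that pair plus IL-3, and all four. A week later, add counting beads. Multiply viable events by beads added, then divide by bead events. Now take mutant over wild type. Does IL-3 send that number below one? Explain your answer with EdU and a death stain, keeping the dying cells in view.

What if the losing mutants have more BCL-xL? Remember that you have interviewed only the survivors.

Not every lab sees the same pattern, so repeat the differentiation and check before answering your supervisor.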